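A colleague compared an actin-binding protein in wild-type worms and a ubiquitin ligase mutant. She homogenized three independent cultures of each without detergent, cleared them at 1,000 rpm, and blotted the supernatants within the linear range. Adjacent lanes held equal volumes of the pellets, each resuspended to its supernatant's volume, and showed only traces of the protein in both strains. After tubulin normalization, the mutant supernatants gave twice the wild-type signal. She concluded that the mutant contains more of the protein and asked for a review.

Reading abundance from cleared lysate is standard practice, but it misleads when the spin removes different shares of a protein from different strains. That is a real risk for cytoskeletal proteins in detergent-free homogenates.

Here, however, the volume-matched pellets contain almost none of the protein in either strain. The supernatants therefore represent essentially the total, and reduced pelleting cannot explain a doubling. Her conclusion stands without further fractionation. She should report the normalized mutant-to-wild-type ratios with their spread across cultures, and go on to investigate synthesis or turnover.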